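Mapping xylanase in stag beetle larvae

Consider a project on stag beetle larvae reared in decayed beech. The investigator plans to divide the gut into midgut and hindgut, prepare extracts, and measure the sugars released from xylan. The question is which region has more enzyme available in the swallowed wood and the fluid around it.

An extract of an entire segment mixes enzymes in the food with enzymes in or on the gut wall, and this can decide the ranking. In adults of another beetle, *Odontotaenius disjunctus*, on oak, whole segments put the midgut first. Its collected contents hold only about a fifth of its xylanase, however, and fall behind those of the combined hindgut. That pattern is unproven for these larvae, but separating the fractions is the place to start.

Weigh the larvae and slit each segment lengthwise in buffer matched to its pH, opening any peritrophic membrane. Collect the contents with all wood fragments, since these can carry much of the enzyme. Sonicate, centrifuge and save the supernatant, then wash and extract the pellet. Assay both extracts and sum their activities per gram of larva. Assay the walls on their own.

Check that wall plus contents roughly equals intact segments from other larvae. Similar luminal shares across regions would justify whole segments in later work. Until then, rank by contents and tabulate the walls beside them.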